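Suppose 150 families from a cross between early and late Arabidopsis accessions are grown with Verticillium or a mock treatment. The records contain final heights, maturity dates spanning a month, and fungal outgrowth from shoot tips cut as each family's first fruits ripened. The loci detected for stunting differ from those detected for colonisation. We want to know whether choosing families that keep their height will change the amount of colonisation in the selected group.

Separate loci suggest no change, but both measurements arise in a developing plant. Shoot invasion starts around flowering, and height loss can also depend on developmental pace. A map of detectable loci can miss this shared influence.

First define the variables. Let D be days to maturity in mock plants, since infection shifts timing unevenly. Let H be mean inoculated height divided by mean mock height, which compensates for inherited stature. Let C be the percentage of colonised tips at the matched stage.

Standardise each to mean zero and variance one, and regress both traits on D:

H = aD + e

C = bD + f

Here a = r(H,D), b = r(C,D), and the residuals e and f are uncorrelated with D. Multiply the equations and average across families. The cross terms vanish, leaving:

r(H,C) = ab + cov(e,f)

Thus, even if the traits share nothing else, their correlation is ab. If slow families retain less height and are less colonised, both coefficients are negative and their product is positive. Values near −0.55 would give about 0.3. The healthiest-looking families would then tend, loosely, to be the most colonised, and choosing them would mildly favour fungal spread.

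The residual variances are 1 − a² and 1 − b², so the correlation left after allowing for development is:

[r(H,C) − ab] / √[(1 − a²)(1 − b²)]

Bootstrap whole families for an interval. A value near zero is consistent with development explaining the association, although it does not prove causation.

Evidence for these signs comes from limited greenhouse material, so estimate a and b in this cross. Repeat across seasons with shared reference lines, analysing each run separately because stunting ranks can reverse. Finally, select for H and C separately, and compare their loci with those for D. Any overlap could reflect linkage or pleiotropy.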